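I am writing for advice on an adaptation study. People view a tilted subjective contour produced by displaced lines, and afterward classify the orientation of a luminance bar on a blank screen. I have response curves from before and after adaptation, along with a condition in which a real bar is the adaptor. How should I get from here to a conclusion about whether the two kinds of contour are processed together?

A quick analysis could declare the contours separately processed when the blank screen had merely hidden their interaction. Adaptation carries over less well between dissimilar backgrounds. Neither equating mean luminance nor normalizing by your real-bar condition removes that loss.

Plan another session, built around a test that resembles the adaptor. Keep its field, aperture and line properties, take out the displacement, move the lines midway between their former positions, and overlay a black bar. Include a variant whose lines stop at irregular distances from the bar, in case junctions contribute. For comparison, retain the blank screen and add short lines at right angles to the inducers, holding mean luminance constant.

Counterbalance the blocks, and fit P(clockwise) = 1/(1 + exp(−a(x − b))) against orientation x. The aftereffect is the change in b from the unadapted curve for that same display. Inspect a too, since it falls if texture makes judgments harder.

Then test matched minus mismatched aftereffects within people. Existing evidence is sparse, so let that difference tell you how much the blank screen concealed.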